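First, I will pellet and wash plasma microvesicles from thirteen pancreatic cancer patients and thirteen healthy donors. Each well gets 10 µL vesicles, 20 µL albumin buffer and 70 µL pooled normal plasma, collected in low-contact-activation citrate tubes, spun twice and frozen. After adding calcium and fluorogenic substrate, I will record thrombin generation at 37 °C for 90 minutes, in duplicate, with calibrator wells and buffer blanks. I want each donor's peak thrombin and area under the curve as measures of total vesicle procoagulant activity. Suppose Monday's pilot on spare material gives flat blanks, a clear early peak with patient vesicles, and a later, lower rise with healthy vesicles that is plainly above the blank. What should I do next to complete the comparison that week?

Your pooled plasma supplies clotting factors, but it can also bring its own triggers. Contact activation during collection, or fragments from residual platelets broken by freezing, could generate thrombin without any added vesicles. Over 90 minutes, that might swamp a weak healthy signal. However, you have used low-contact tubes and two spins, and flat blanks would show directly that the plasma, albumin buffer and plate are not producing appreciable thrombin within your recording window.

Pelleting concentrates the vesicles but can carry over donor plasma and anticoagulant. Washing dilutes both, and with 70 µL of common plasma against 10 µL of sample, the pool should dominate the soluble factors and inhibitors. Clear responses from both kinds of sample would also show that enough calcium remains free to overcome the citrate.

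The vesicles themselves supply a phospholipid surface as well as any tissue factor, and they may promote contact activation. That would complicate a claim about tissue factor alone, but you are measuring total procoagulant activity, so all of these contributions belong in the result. But are those contributions strong enough to measure in healthy donors? You describe only a late rise, whereas a peak needs a turning point and an area needs a return to baseline. Donors weaker than your pilot could run past 90 minutes, leaving the comparison group incomplete.

The set-up takes me only that far. It has been found experimentally that healthy vesicles often give unfinished curves with poorly agreeing duplicates, and that blocking the plasma's tissue factor pathway inhibitor remedies both. Monday's curve tails and duplicate differences should show the weakness. Adding phospholipid would mask part of the activity you want.

Next, incubate the thawed pool with inhibitory antibodies against that inhibitor for 15 minutes at 37 °C, starting at 100 µg/mL, and use it in calibrator wells too. Confirm on spare material that healthy curves finish reproducibly and that treated blanks stay flat, then run all twenty-six donors. I am fairly confident in this, although the supporting evidence is modest and your antibody may need titrating.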